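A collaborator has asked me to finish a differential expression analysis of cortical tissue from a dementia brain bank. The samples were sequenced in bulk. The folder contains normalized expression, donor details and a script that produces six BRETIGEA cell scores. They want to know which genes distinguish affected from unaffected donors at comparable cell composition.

Before accepting any score, I'll check whether its top 100 markers correlate with one another. Medians of 0.4–0.8 are normal, but oligodendrocyte progenitors (OPCs) tend to land near 0.1, leaving little common signal to extract. The script will score them regardless.

I'll follow up by redrawing markers at random 100 times (50 of the top 500, or 25 of 250 for OPCs) and correlating the resulting scores. Unless OPCs prove unexpectedly coherent and stable, only the other five enter my design. That expectation comes from aged temporal and prefrontal tissue, so my own checks decide.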